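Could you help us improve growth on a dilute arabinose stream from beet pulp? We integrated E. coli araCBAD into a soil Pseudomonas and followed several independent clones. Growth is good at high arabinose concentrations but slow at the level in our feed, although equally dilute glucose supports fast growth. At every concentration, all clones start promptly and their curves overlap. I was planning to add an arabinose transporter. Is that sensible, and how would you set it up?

Yes, go ahead with the transporter. I would hunt for a harmful pathway component first if your cultures stalled and then took off at unrelated times, because that pattern suggests mutants escaping a burden. Your clones start promptly and together, so the curves describe the strain you built. A rate that falls only when arabinose is scarce makes uptake a reasonable target.

1. Keep the current strain as your reference.
2. Build separate variants with araE under a graded series of promoters, starting weak, since too much of a membrane protein can slow cells.
3. Grow independent clones at your feed concentration, at high arabinose, and on glucose, using matched precultures.
4. Calculate each rate as the slope of ln(OD) against time during exponential growth, and record lag separately.
5. Choose the weakest expression that gives the improvement you need while preserving the prompt start.

Labs have had mixed results with added transport, and the best level for your host is unknown. Check the chosen variant against the reference in your actual feed before adopting it.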